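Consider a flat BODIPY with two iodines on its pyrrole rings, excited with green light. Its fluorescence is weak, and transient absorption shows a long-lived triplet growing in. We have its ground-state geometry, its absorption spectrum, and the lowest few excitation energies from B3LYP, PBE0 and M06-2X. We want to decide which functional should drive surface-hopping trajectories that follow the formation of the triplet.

First locate the iodine lone-pair (nπ*) and C–I σ* states with ADC(2), starting from ten singlets and ten triplets, and reject functionals that put them far too low. The reason follows from how triplets form.

Spin–orbit coupling V arises mainly on iodine, where angular momentum turns one p orbital into a perpendicular one. Two ππ* states use the same out-of-plane p orbital, giving only a few cm⁻¹. An nπ* state brings in the in-plane orbital, giving hundreds or more.

Perturbation theory gives a mixing amplitude V/ΔE, and hence a weight w ≈ (V/ΔE)². A coupling a hundred times larger therefore outweighs a gap ten times wider.

Lone-pair excitation also moves charge from iodine to the core, so low exact exchange underestimates its energy by some δ. The weight is then inflated by [ΔE/(ΔE − δ)]². With ΔE near 2 eV and B3LYP's δ around 1 eV, that is fourfold, however well the absorption fits.

So test hybrids with about 50% exact exchange, and propagate the strongly coupled high states too. This argument concerns mixing. Establishing the effect on crossing times would require trajectories with each functional.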